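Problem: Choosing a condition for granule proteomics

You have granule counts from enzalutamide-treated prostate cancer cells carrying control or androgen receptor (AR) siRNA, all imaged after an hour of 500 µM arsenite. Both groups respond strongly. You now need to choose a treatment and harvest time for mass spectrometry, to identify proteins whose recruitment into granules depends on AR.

Granule counts reveal AR's contribution only early and under mild stress, because knockdown merely delays assembly and the effect vanishes above about 100 µM arsenite. Recalibrate before harvesting. After 24 hours of 10 µM enzalutamide or vehicle, titrate 0–100 µM arsenite for an hour in control-siRNA cells. Select the lowest dose producing granules only with enzalutamide, typically near 20 µM. Compare both siRNA groups under that combination at 30, 60 and 75 minutes. Harvest while they differ, usually at 30–60 minutes, since they converge around 75. Evidence for this window is narrow, so confirm it with another siRNA.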